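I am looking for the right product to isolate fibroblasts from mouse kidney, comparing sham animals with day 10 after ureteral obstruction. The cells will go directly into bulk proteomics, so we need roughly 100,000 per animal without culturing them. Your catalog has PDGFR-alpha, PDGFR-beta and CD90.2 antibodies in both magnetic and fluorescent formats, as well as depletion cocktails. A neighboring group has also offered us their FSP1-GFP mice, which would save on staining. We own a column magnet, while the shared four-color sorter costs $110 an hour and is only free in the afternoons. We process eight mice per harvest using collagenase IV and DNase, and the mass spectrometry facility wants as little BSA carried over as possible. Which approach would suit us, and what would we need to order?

I'd use your magnet for depletion followed by PDGFR-alpha selection, which handles eight mice without waiting for the sorter. Skip FSP1-GFP, which also labels the macrophages that flood obstructed kidneys, and CD90.2, which labels T cells and misses many fibroblasts.

You would need:

1. Magnetic depletion reagents covering CD45, CD31, EpCAM and Ter119. Check that any cocktail spares stromal cells.
2. Magnetic PDGFR-alpha reagent. PDGFR-beta is better if you also want pericytes, but brings smooth muscle and mesangial cells.
3. One depletion and two selection columns per sample, plus Fc block and 40 µm strainers.
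4. Fluorescent PDGFR-alpha (a noncompeting clone), PDGFR-beta and CD45 antibodies, plus a viability dye, for purity checks.

Pilot two sham and two obstructed kidneys to confirm yield and epitope survival after digestion. Aim for about 90% purity in both, since unequal tubular carryover will look like biology. Sham yield is likely to be limiting. If purity falls short, pre-enrich magnetically and finish both groups on the sorter, budgeting two to three hours ($220 to $330) per harvest.

Use PBS with 2 mM EDTA and 0.5% BSA until the last column, then switch to protein-free PBS. Wash three times in low-bind tubes, changing tubes for the final wash because BSA clings to plastic. Count, then snap-freeze the pellets.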